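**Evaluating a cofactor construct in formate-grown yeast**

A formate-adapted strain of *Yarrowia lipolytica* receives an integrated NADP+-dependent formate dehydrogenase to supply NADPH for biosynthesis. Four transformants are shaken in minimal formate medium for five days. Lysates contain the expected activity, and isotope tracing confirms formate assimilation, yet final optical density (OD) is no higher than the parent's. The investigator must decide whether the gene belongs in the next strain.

Most people would try a stronger promoter, then discard the gene if nothing changed. But growth reflects benefit minus damage. Formate inhibits respiratory complex IV, generating reactive oxygen species (ROS), and surplus NADPH may generate more. Lysates and tracers miss this cost, so compare the strains while protecting them from it.

1. Grow at least three independent clones of each strain with and without 10 mg/L butylated hydroxytoluene. Add it from a 1,000-fold acetone stock while vortexing, and match the solvent in controls. Lower the dose if it inhibits the parent.
2. Use shake flasks, include carbon-free controls and passage repeatedly, since reserves can support about two doublings.
3. Calculate I = (treated engineered / treated parent) / (untreated engineered / untreated parent) from final biomass, estimating its confidence interval on the log scale. This is the deciding step: I must exceed one, and the treated transformants must outgrow the treated parent. Equal gains show only general relief.
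4. Stain separate samples for 30 minutes with 20 µM dichlorofluorescin diacetate for ROS (excitation/emission 485/535 nm) and 200 nM MitoTracker Red FM for active mitochondria (581/644 nm). Normalize to OD, using glycerol plus formate if cells are scarce. Masking predicts more ROS and less mitochondrial signal in transformants, both reversed by protection.
5. Confirm any rescue by inducing defenses with 10 µM menadione for six hours in preculture.
6. If growth improves, keep the gene and overexpress cytosolic superoxide dismutase or glutathione reductase, choosing by growth and ROS. Retest the finished strain, because individually protective enzymes can raise ROS together.

Persistently high ROS leaves the question open. If ROS was never elevated, or drops without a gain, investigate in vivo flux, ATP supply or assimilation.

Support for masking is narrow and laboratories report differing effects, so rely on your own measurements. Before claiming better yield, determine dry weight per formate consumed.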